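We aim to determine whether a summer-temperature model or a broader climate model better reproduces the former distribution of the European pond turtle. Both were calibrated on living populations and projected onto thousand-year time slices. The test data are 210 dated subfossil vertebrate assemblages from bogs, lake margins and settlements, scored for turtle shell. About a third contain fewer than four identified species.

Richness filtering will serve as a check on the stability of the comparison, with no gain in discrimination anticipated. Rich assemblages, turtle-free ones included, may occupy mainly predicted-suitable cells. Retaining them alone can reduce specificity, AUC and the true skill statistic while boosting sensitivity and precision. As this tendency is only provisionally established, we will calculate the fraction predicted suitable by richness group, separately with and without turtles. Using fixed modern thresholds, we will score every assemblage, then increase the required species count singly to six, halting if either class grows sparse. Each step will report counts, prevalence and the leading model.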